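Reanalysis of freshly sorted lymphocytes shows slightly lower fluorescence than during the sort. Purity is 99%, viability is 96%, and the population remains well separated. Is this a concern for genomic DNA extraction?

No, go ahead with the extraction. With 99% purity, 96% viability and a well separated population, that is a good sort.

A small drop in fluorescence on reanalysis is normal. Fluorophores bleach slightly in the lasers, and some antibody dissociates or is internalised while the cells sit in the collection tube. None of this harms genomic DNA, and any remaining antibody is removed during extraction.

I'd use a silica column kit and concentrate on not losing cells:

- Spin at 400 to 500 g for 5 to 10 minutes at 4°C, ideally in low-binding tubes. Mark where the pellet should be and leave a little liquid behind, since small lymphocyte pellets are nearly invisible.
- Resuspend in PBS, usually 200 µL, and lyse with proteinase K at 56°C according to the kit. Include RNase A if RNA would interfere downstream. If you can't extract today, freeze the pellet at minus 80°C.
- Elute in 50 to 100 µL of warm buffer, letting it sit on the membrane for five minutes. A second elution recovers a little more.
- Quantify with a fluorescent assay such as Qubit, because NanoDrop is unreliable at low concentrations. Each mouse or human lymphocyte holds about 6 pg, so 100,000 cells contain roughly 600 ng. Expect less, as sorter counts tend to overstate recovery and columns retain some DNA.

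Below about 100,000 cells, a micro column or magnetic bead kit with a 20 µL elution is the better choice. For a few thousand cells destined only for PCR, direct proteinase K lysis followed by heat inactivation avoids purification losses. For long-read sequencing, use a high molecular weight kit and wide-bore tips.

When you record the purity, it's reasonable to let the reanalysis gate accommodate the slight shift, so that dimmer target cells aren't counted as contaminants.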